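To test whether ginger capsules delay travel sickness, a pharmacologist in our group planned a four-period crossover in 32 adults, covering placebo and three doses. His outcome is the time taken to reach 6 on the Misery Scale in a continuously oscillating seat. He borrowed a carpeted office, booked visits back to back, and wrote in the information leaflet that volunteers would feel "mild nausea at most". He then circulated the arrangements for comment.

The leaflet makes a promise that this endpoint cannot keep. Although 6 lies three points below retching, those points can pass in seconds, so switching off the seat does not cap the symptoms.

With four provocative exposures each, plan on roughly a quarter of volunteers retching or vomiting at least once. Here that is 32 × 0.25 = 8 people. The evidence is sparse, and the true share could be under a tenth or as high as half. He should take no discount for ginger, since its benefit is the open question and everyone also receives placebo.

If he needs nausea as his outcome, he should list vomiting as expected, move to a washable room, put bags within reach, and leave cleaning time between visits. Otherwise he should redefine the outcome as time to the first score of at least 5, or more cautiously 4, and stop there. Earlier stopping has not been validated as prevention.

In both cases, volunteers should speak up as soon as symptoms change. A pilot that follows them through recovery, counting events per person and per visit, will help him check the rate.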